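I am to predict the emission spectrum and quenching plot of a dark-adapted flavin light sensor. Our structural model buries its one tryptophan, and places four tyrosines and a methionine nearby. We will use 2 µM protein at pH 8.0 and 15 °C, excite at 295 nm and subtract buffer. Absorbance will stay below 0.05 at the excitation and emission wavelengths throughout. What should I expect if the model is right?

The familiar concern is that flavin will screen the incoming or outgoing light, but at this absorbance the effect is small.

I'm less comfortable about trusting the excitation setting to select a single emitter. Should anything else respond in the same window, I would unknowingly describe a blend. That happens in cell counting with the drug trans-Ned 19, whose fluorescence can be mistaken for a green reporter even with the ultraviolet laser off.

For me, the supposedly silent component is tyrosine. With its ordinary pKa of 10.5, only 0.3% would be ionized at pH 8. With a pKa of 8, which some proteins produce, half would be. Tyrosinate emits at 340-345 nm, and is probably why a flavoprotein can glow there without tryptophan. So although burial predicts a peak around 330 nm or below, I could see it dragged toward 345 nm and wrongly reject the model. The quenching plot might be perfectly straight and still too steep or too shallow.

I can't promise a tryptophan-only spectrum at 295 nm, since tyrosinate absorbs there. I'll ask for the tryptophan to be replaced, and measure that variant at 2 µM and pH 8.0 on the same settings. Negligible emission would let the simple prediction stand. Otherwise, we should isolate the site with 7-azatryptophan, exciting at 310 nm and detecting near 380 nm, once we know that labelling preserves the sensor's kinetics.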